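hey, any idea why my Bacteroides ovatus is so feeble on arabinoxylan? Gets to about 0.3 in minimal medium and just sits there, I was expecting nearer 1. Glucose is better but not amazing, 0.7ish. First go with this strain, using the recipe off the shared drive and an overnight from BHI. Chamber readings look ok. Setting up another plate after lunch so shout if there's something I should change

My bet is the medium, since glucose is lowish too. Check the recipe has hemin, B12, vitamin K, iron and about 100 mM phosphate at pH 7.2. Add fresh cysteine (about 0.5 g/L) and use pre-reduced medium.

Next suspect is the arabinoxylan. Aim for 0.5% final, fully dissolved with heating and stirring. Soluble wheat arabinoxylan should work well, while insoluble or corn bran material often doesn't.

This afternoon, wash the cells in sugar-free medium and inoculate about 1:50. Compare old and refreshed medium on glucose, xylose, arabinoxylan and no sugar for 48 hours. If only arabinoxylan stays poor, try another batch or preculture on it.

Also, was that 1 a cuvette figure? Plates read roughly half as high, so your glucose could be fine.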